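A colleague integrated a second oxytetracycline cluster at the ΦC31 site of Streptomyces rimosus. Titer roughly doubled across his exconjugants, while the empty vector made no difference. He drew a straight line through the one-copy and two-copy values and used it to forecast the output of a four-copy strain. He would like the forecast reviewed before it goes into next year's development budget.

This forecast could promise a gain per copy that does not exist. The second cluster also entered new chromosomal surroundings, and even an exact doubling cannot separate those causes. He should delete the native cluster, integrate one copy at the ΦC31 site, and ferment several clones beside his existing strains. If they match the two-copy strain, relocation suffices and his slope is unsupported. If they match the empty-vector strain, dosage is supported, though further gains need not be linear. Relocation has helped in some labs and not others, so he should test before budgeting.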